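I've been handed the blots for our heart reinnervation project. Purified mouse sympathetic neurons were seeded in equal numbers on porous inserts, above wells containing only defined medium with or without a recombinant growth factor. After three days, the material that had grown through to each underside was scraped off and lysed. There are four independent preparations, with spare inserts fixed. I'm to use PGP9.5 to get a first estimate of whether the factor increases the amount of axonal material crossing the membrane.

Before treating this band as neuronal, I should ask what else could have contributed to it. With ventricular homogenate, that question would stop me. PGP9.5 is UCHL1, and cardiomyocytes seem to account for around three quarters of it in healthy mouse myocardium, although that figure is provisional. They are also behind its increase after infarction. For heart tissue, I would have to measure fibers in sections.

These inserts held purified neurons over medium alone. There were no heart muscle cells on either side, so the PGP9.5 I collect comes from neurons. I can run the blot as requested.

First, I'll check that every underside was harvested into the same volume, then load an equal fraction of each lysate. Loading equal protein would cancel much of the difference in outgrowth that I want to see.

Second, I'll dilute a pooled sample in series to find the linear range, since saturation would flatten any increase.

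Third, I'll run treated and untreated samples from each preparation side by side, probe for PGP9.5 and subtract local background.

Fourth, I'll average replicate inserts and divide treated signal by untreated signal within each preparation. That gives me four independent ratios. I'll calculate the mean and confidence interval of their logarithms, then convert back to a fold change.

Fifth, I'll look at the spare inserts, as I would in any outgrowth assay. A nuclear stain will show whether cell bodies stayed on top and whether similar numbers remain in both conditions. Better survival could also put more axons underneath.

Finally, I'll report axonal PGP9.5 per insert as a first estimate of outgrowth, noting that it reflects both the amount of axon and its protein content. There is no muscle contribution to separate out, so I don't need a myocyte counterstain or knockout control. I'll start the dilution series today.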